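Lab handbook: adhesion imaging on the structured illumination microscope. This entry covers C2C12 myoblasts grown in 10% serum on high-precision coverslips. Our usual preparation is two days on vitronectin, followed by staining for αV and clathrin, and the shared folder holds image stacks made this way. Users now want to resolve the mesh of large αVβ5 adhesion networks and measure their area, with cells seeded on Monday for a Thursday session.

Such stacks come from young vitronectin cultures, which mainly form focal adhesions. Large networks need about ten days there, whatever the microscope.

1. Seed on thin, neutralized, polymerized collagen I, because fibrillar collagen yields networks within one to three days.
2. Include vitronectin coverslips, because the speed difference rests on representative images.
3. Fix at 48–72 hours and outline interconnected structures containing αV and stonin1, because integrin alone also marks focal adhesions.
4. Measure clathrin plaques separately within those outlines, because most of a network has no clathrin.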